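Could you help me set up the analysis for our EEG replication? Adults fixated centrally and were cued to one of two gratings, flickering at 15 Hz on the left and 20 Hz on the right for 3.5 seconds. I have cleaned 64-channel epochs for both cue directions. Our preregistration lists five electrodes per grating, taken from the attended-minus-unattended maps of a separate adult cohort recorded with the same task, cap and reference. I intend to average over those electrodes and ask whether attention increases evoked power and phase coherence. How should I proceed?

Go ahead with your registered electrodes. Electrode choice causes trouble when sites are picked for having the strongest flicker response. That response usually peaks opposite the stimulus, while the attention effect can lie on the same side, so one would then test the whole scalp with a cluster-based permutation test. Your lists came from the attention difference itself, in independent and comparable recordings, so an ordinary region analysis is appropriate.

1. Drop the first 0.5 seconds of each epoch to remove the onset response. The remaining three seconds hold exactly 45 cycles of one tag and 60 of the other.

2. Detrend and Fourier transform each segment, keeping the complex coefficients F at 15 and 20 Hz.

3. Sort the trials by cue. Cue-left trials count as attended for 15 Hz and unattended for 20 Hz, and cue-right trials count the other way. Match the trial counts within each person, since both measures are biased upwards when trials are few.

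4. At each listed electrode, calculate evoked power as |mean(F)|² and inter-trial coherence as |mean(F/|F|)|, taking the means over one condition's trials.

5. Average each measure over the five electrodes assigned to that grating. Every participant now has one attended and one unattended value per grating and measure.

6. Compare those values with paired t-tests. Two gratings and two measures make four tests, so apply your registered correction, or a Bonferroni threshold of .0125 if you specified none.

7. Express the size of each effect as (attended − unattended)/(attended + unattended), taking the square root of power first. These participants played no part in choosing the electrodes, so selection does not inflate the index.

Finally, show the attended, unattended and difference maps together with your electrodes marked. Keep the registered lists for the main test even if a nearby site happens to look better.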